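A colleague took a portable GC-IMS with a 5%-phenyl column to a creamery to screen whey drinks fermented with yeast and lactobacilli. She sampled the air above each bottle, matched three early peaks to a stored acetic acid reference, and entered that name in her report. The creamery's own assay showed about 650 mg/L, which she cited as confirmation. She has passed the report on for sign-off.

The assignment is premature, because dairy ferments can hold 700 mg/L acetic acid without giving IMS peaks. Ethyl acetate and diacetyl may supply all three matches instead. Some instruments separate them, so she should test hers with each of the three standards. She also needs a low-yeast whey ferment containing no less acid. If its trace lacks the peaks, she should use the assay for the acid and tentatively reassign those matching the aroma standards. Any diacetyl overlap warrants trying a polar column or, where the unit supports it, a drift tube at roughly 120 °C.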